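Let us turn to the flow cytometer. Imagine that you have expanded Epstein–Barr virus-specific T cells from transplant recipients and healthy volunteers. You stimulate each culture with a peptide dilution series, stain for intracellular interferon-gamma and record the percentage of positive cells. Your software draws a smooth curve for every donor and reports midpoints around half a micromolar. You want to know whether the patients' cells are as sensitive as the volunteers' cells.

Ask yourselves which cells determine that midpoint. The common ones do. Patients could have lost a rare, very sensitive set of clones, and the number would scarcely change. You would see the loss at the far left of the plot, where healthy cultures keep responding faintly after patient cultures have stopped.

So carry your dilutions about five logs below the midpoint, to ten picomolar or a little less. Use equally expanded cultures, and collect enough events to see a few percent of the top response. Before looking, define each donor's score as the lowest dose giving at least twice the unstimulated percentage, without subtraction, with the doses above it also positive. Compare those scores by Mann–Whitney test, tying anyone still positive in the last tube.

Now be careful, because a culture with more responders clears that bar more easily. Check that unstimulated backgrounds match, normalize each curve to its own peak, and see whether the tail survives. We have little evidence about how common such tails are, so repeat some donors before believing one.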